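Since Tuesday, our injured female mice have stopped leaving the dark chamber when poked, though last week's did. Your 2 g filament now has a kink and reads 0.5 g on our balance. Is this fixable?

Yes, very likely. A kinked filament buckles early, so your mice are getting about a quarter of the intended force, probably too little to make leaving the dark worthwhile. Replace it, because straightening won't restore it reliably. Check that the new one reads close to 2 g when pressed vertically onto the balance until it just bows.

Try it first on a few injured mice on the ordinary von Frey rack, where it should give brisk withdrawals, then run two or three through the full test, ideally animals that haven't been in the box. If light time climbs as it did last week, you have your answer.

If they withdraw but stay in the dark, check whether the lamp was moved or changed, since a brighter light side can outweigh the pokes. If they hardly withdraw, check that you're hitting the sensitive skin (the lateral sole after spared nerve injury), and measure thresholds to see whether they are still hypersensitive.

Exclude all sessions run with the suspect filament since Tuesday, controls included. You can retest those mice after several days, but analyze them separately because they now know the box. From here on, keep a calibrated spare and log the force before and after each testing day, so another kink costs you a day at most.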